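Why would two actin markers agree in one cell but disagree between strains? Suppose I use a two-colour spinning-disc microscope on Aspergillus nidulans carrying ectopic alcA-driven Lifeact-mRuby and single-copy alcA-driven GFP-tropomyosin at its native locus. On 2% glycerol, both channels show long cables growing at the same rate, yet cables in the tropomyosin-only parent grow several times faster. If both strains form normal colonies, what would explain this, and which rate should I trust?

Taking the matching channels as validation would give you a rate that is much too low. Excess Lifeact stabilizes cables, and both colours label those same cables. Glycerol can allow enough expression to slow them about sixfold despite normal colonies, and dynamics are suppressed with mRuby as well as GFP fusions.

How Lifeact does this is unknown, although competition with native actin-binding proteins is possible. Your excess could reflect ordinary derepression, multiple copies or a very active integration site. Whichever applies, lower the expression.

Start with overnight growth at 28°C in minimal medium with 2% threonine plus exactly 0.01% glucose. This largely restores dynamics in a Lifeact-GFP strain, with far dimmer but visible cables. For your mRuby strain, compare a few nearby glucose levels with glycerol. Tropomyosin shows no clear cables in the mixture, so benchmark against the parent on glycerol.

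If red cables get faster and shorter, use the dimmest trackable condition. Otherwise, try a verified single-copy transformant or rely on the parent's rate.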